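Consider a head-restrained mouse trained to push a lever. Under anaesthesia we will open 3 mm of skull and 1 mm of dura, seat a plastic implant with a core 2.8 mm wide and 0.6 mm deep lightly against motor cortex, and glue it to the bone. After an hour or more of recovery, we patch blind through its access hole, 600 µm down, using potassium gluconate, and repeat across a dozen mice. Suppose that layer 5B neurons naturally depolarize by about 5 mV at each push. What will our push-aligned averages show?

Let's draw the implant first. Its core is 0.6 mm deep, and the skull is roughly 0.2 to 0.3 mm thick, so could we be squashing the cortex and recording injured, depolarized cells? If we forced it fully down, that would be a concern. But we're seating it lightly against the surface before gluing, so core depth isn't the same as indentation. The contact is broad, most of it rests on intact dura, and our cells lie well below it. To erase the response, pressure would have to impair blood flow or synaptic input, or move cells substantially toward the excitatory reversal potential. With roughly 60 mV of driving force, even a 5 mV baseline shift would trim an excitatory response by only about a tenth. Serious injury is unlikely and should show up as poor resting potentials and deteriorating spikes.

Next, movement is locked to the push, so an artefact could survive averaging. However, the implant is there to restrain that motion, and with a good seal in current clamp, small changes in access resistance produce little voltage error when we inject no current. Lingering anaesthetic could also blunt activity, but after an hour or more off a short-acting agent, a mouse performing its trained task normally is unlikely to have lost much of the accompanying cortical drive.

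So we should see a push-aligned depolarization of about 5 mV in our layer 5B cells, and in the average across mice. We'd subtract each cell's pre-push baseline, taken early enough to precede any preparatory ramp, and remove spikes before averaging. That subtraction also cancels the gluconate junction potential. Since 600 µm is around the upper part of layer 5B, we'd confirm location where possible. Individual cells will scatter and timing jitter may round the peak, but the natural response should come through.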